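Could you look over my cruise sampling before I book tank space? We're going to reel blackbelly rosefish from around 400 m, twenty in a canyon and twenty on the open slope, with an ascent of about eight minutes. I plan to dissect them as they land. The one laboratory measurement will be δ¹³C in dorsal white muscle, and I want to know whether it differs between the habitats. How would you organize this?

You can do all the sampling on the boat. Recovery tanks matter when someone wants resting gut fluid ions or osmolality, which differ sharply between just-landed and recovered rosefish. You are measuring muscle carbon, which reflects months or more of feeding and won't be reset by eight minutes on a line.

Euthanize each fish on landing and record its length, position and depth. Cut white muscle from the same spot below the dorsal fin, leaving out skin and bone, and clean your tools between fish. Freeze the pieces in labelled vials.

Ashore, dry and grind the tissue, then run both habitats in mixed order with reference standards and some duplicates. Lipid lowers δ¹³C, so check the carbon-to-nitrogen ratios from the same run and, if needed, apply one lipid correction consistently.

Compare habitats with body length as a covariate, since diet can change as fish grow, and report the difference with its confidence interval.

Skip the tank booking and dissect on deck as you intended.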